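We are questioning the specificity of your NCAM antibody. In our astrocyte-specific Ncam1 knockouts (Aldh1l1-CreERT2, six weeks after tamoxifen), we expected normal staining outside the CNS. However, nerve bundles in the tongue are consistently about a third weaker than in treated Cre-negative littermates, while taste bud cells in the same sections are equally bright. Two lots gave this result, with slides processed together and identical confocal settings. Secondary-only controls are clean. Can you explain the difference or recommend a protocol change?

The likeliest explanation is real NCAM loss in tongue Schwann cells. They can express Aldh1l1, so this driver can delete there, and nonmyelinating Schwann cells make NCAM. Axonal NCAM and unrecombined glia would explain the partial reduction. Unchanged taste cells and agreement between lots argue against an antibody problem, so I'd keep your protocol. Deletion efficiency in these nerves is uncertain, so check it directly.

- Co-stain for Sox10 with S100B, and for PGP9.5. Outline nerves with these markers so dim bundles still count, then measure glial and axonal NCAM per mouse. Glial loss supports deletion, while fewer axons suggests altered innervation.
- Run PCR for the recombined Ncam1 allele on tongue or lingual nerve, with knockout brain and Cre-negative tissue as controls. A Cre reporter can identify the cells if staining is ambiguous.

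Don't use knockout tongue nerves as an unrecombined control. If recombination is confirmed, consider a peripheral contribution to any phenotype you have attributed to astrocytes.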